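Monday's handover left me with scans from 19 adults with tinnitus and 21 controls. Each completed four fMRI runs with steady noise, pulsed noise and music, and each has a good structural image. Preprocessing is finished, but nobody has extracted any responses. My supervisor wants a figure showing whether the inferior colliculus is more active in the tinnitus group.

I could trace each colliculus and average its best voxels, but that assumes my tracing affects both groups equally. An increase found that way can fade with a common template and fixed voxels. The boundary seems to be the bigger influence, so that is where my effort belongs.

Before looking, I will record which analysis is primary. Then I will prepare an atlas mask and draw individual masks with diagnoses concealed.

Inside each, I need two versions of the top 10%: one ranked by each sound's t-statistic, and one by an omnibus F-test of all sounds against baseline. Comparisons between sounds, and any connectivity work, get the fixed F set. Otherwise I might compare music in some voxels with noise in others. I will also average the whole mask as a guard against selection bias.

Every version gets the same conversion to percent signal change: 100 × mean condition coefficient / mean baseline signal, both from identical voxels. My figure will show group means and the difference with its confidence interval for each, using the same people and model. Neighboring panels will differ by just one choice.

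What if only the tracings give significance? That alone would not establish that the method treats the groups differently. I must subtract template from traced amplitude for everyone and test those differences between groups.

Should the versions conflict, I will compare mask volume, registration quality and temporal signal-to-noise by group, and see whether the chosen voxels actually sit in the colliculus. I cannot assume the template is right. The evidence behind this worry is slight, the cause is unknown, and there is no correction factor.

If direction and rough magnitude hold across outlines, I will state the difference plainly. If not, my caption will say it depends on the method. Even a stable increase could reflect reduced sound tolerance instead of tinnitus.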